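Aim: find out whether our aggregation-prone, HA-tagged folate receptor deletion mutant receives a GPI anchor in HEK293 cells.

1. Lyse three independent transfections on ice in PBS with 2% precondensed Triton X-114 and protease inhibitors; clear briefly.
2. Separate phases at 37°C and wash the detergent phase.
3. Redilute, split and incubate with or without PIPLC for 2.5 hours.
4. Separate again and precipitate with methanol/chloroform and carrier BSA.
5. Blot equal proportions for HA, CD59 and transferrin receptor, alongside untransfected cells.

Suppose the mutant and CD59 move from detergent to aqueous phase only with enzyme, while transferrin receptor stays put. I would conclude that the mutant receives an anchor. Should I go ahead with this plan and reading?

Aggregation is the obvious concern with this mutant, since aggregates can sediment with the detergent phase and mimic a hydrophobic anchor. Your conclusion, however, rests on movement out of that phase after enzyme treatment. Both halves come from the same washed material and spend the same 2.5 hours incubating, so aggregation or spontaneous release should affect them alike. An uncleaved hydrophobic GPI signal peptide could also explain the initial partitioning, but PIPLC would not remove it.

Proteolysis could release a soluble HA-bearing fragment, and a misfolded mutant may be more susceptible than transferrin receptor. Yet lysate proteases would act in both tubes, so the activity would have to arrive with the PIPLC and spare the receptor's protease-sensitive stalk. With a purified enzyme that is unlikely, and substantial trimming would show on your blot.

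Capacity does not look limiting either. Two percent detergent is about 20 mg per millilitre, against roughly a few milligrams of lysate protein, and it is far above the concentration needed for phase separation. Even a million anchors per cell in ten million cells comes to only about 17 picomoles, a small load for a normal dose of PIPLC over that time. CD59 moving confirms that the enzyme worked in the actual mixture. Carrier BSA evens out precipitation of the dilute fractions and should run well above the mutant.

Some mutant could be lost during clearing, and some anchors could resist cleavage because their inositol remains acylated. Both would hide anchored protein rather than create an enzyme-dependent shift. They would matter for a negative result or an estimate of anchoring efficiency, but you are claiming neither.

Go ahead with the plan and reading as they stand. Given that pattern, I would be confident that at least the extracted, shifting population of the mutant receives a GPI anchor, with little risk of a false positive.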